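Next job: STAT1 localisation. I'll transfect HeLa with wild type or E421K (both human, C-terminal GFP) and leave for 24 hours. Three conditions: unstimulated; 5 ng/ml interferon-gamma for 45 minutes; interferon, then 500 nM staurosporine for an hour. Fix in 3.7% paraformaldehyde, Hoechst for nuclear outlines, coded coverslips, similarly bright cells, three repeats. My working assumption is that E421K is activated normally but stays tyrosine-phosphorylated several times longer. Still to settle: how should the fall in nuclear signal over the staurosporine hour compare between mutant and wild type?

A staurosporine chase works for wild-type STAT1 because nuclear accumulation needs continual rephosphorylation. Phosphorylated dimers enter the nucleus and cannot leave efficiently until they are dephosphorylated, so blocking the JAKs lets the nucleus drain at a rate largely set by dephosphorylation. The method therefore needs normal import, retention while phosphorylated and working export afterwards. E421K lies in the DNA-binding domain, near the transport signals, but it leaves their key residues intact. If the added positive charge holds it on DNA longer, that would shield it from the phosphatase and reinforce the retention you expect.

The GFP could slow transport, but both constructs carry the same tag, far from residue 421. To hide a severalfold difference, it would have to make export so slow that wild type also stayed nuclear for the hour. That is unlikely, since tagged STAT1 still redistributes on this timescale, and your wild-type chase would reveal it.

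HeLa cells also have their own STAT1, so some mutant will form mixed dimers that may be inactivated faster. Transiently expressed protein will probably outnumber it in clearly green cells, so this should at most narrow the gap.

I would expect the mutant's nuclear signal to fall more slowly, and clearly less over the hour. Both should be nuclear after 45 minutes of interferon. Wild type should then return most of the way to its resting distribution, while E421K remains visibly enriched in the nucleus. As a rough illustration, half-lives of 15 and 60 minutes would leave about 6% and 50% of the phosphorylated pools, with fluorescence lagging somewhat behind. Compare the fraction of each construct's interferon-induced nuclear enrichment that remains, measured above its own unstimulated baseline.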